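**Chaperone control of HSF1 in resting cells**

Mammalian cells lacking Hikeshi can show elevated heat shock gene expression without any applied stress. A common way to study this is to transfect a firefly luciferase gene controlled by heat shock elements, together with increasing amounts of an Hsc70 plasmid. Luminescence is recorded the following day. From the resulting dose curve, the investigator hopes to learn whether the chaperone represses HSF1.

Each point on such a curve is the product of two processes:

Light ∝ rate of luciferase synthesis × lifetime of active luciferase.

Hsc70 can lower the first term by repressing HSF1 in the nucleus. It may also raise the second, because firefly luciferase is an unstable cytoplasmic client. Loss of the import carrier Hikeshi leaves added Hsc70 mainly in the cytoplasm, so simple overexpression can produce an upward curve from a true repressor.

The essential step is therefore to fuse Hsc70 to a classical nuclear localization signal. Importin-α/β then delivers it independently of Hikeshi, and strong, dose-dependent suppression is expected. Restoring Hikeshi tests the same idea by a second route.

Four controls support this experiment. First, titrate otherwise identical untargeted and export-tagged constructs, and establish the location of every version by microscopy. Second, measure enzyme survival by expressing cytoplasmic or nuclear luciferase from a constitutive promoter, with and without chaperone. After two hours in 25 μg/ml cycloheximide, calculate retention as treated luminescence over untreated luminescence. Third, normalize the reporter at every dose to parallel wells constitutively expressing the same luciferase variant, since other luciferases may have different chaperone needs. Fourth, quantify HSPA1A, DNAJB1 and HSPH1 transcripts, using HSF1 knockdown to confirm that they report on this factor. Barely expressed genes leave little room to detect a decrease.

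Repression is established when luminescence and endogenous transcripts decline together. A brighter signal with improved retention and unchanged transcripts indicates stabilization of the enzyme. If transcripts also increase, true HSF1 activation must be considered.

Evidence for the upward response is confined to GFP fusions in one knockout cell type, read a day after transfection, and its mechanism has not been tested directly. Its size should be measured in each system. The direction may differ with intact import, during heat shock or with other reporter enzymes.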